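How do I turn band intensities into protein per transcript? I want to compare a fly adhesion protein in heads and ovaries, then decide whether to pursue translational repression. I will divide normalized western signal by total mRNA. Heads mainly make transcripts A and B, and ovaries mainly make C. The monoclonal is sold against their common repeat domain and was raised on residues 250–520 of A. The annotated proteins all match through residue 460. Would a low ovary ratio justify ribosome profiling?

Not yet. Your immunogen runs into the alternatively spliced tail, so a missed isoform could mimic repression. This happens with an antibody to fly Mmp1 and is a risk for yours, though it may well detect more than A.

Group identical proteins, whatever their names, and align each with residues 250–520. Expect complete matches to be recognized. Alignment cannot settle partial matches, so express those separately with tags and probe for both tag and protein. A tag-only band means a missed isoform. If you find one, remeasure with an antibody raised entirely against shared sequence before committing to profiling.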